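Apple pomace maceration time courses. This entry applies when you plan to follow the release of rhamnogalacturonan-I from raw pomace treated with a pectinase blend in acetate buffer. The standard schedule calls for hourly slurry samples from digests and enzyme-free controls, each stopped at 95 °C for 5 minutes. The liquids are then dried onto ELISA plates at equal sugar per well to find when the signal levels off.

Each reading reflects what maceration released and what the stopping step did to it afterwards. With raw corn stover or switchgrass in buffer alone, this heating markedly weakens soluble rhamnogalacturonan-I and arabinogalactan signals. Pomace digests are a different material, but could be vulnerable too.

1. Halve duplicate pilot digests and controls. Give one half 5 minutes at 95 °C and chill the other, because a series heated throughout cannot expose a loss.
2. Clarify, load equal sugar, and probe with one antibody to each glycan. This isolates the effect of heating.
3. If heating lowers a signal, try 5 minutes on ice, a cold spin and freezing of the liquid. This avoids heat, though it may fail to hold the reaction, as the pectinase remains intact.
4. Before accepting that route, coat clarified control liquid with and without freshly added pectinase. A difference shows that the enzyme interferes on the plate.
5. Choose one treatment for digests and controls, so that they stay comparable. Keep the heat if the halves match. Otherwise, run the time course cold once step 4 shows unchanged signals.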